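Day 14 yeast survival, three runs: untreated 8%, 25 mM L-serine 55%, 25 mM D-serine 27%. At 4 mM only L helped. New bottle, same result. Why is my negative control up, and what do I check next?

My best bet is that D-serine isn't inert at 25 mM. In synthetic complete medium it can extend survival from roughly 10 mM, though less than L, by an unknown mechanism, and the threshold may vary with strain and medium. Three runs and a new bottle make a bad batch unlikely, and 4 mM is your cleaner evidence for stereospecificity. Keep untreated as your baseline: L minus untreated is the total benefit, and L minus D is the stereospecific advantage.

I'd check the dose response first, with medium pH alongside. Survival in unbuffered synthetic medium depends heavily on acidification and acetic acid, and L-serine can limit acidification, but D can protect without changing pH. Serine itself buffers little above pH 3.5, but contributes some as cultures approach 2.5 to 3. Measure all arms on days 1 and 3, and if they differ, repeat in medium buffered to pH 6 with citrate phosphate. Buffering extends survival itself, so follow those cultures longer.

Next is growth inhibition. Yeast take up D-serine, and high doses can be toxic, which could leave cells more stress resistant or simply later into stationary phase. Compare growth curves, final density and glucose exhaustion. If D lags, add both isomers after growth stops, and normalize each flask to its own day 3 colony count.

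Third, the cells may be degrading it, even though it can't replace L-serine as a nutrient. Budding yeast has a D-serine dehydratase, Dsd1, that produces pyruvate and ammonia. Losing the benefit in a dsd1 deletion would support this, but titrate first because the mutant may be more sensitive. A generic osmotic effect is less likely at 25 mM, and matched sorbitol covers it. Trace L-serine only becomes plausible if about 0.25 mM L, equivalent to 1% contamination, also protects.

For the next run, I'd use untreated, 25 mM sorbitol, and both isomers at 4, 10 and 25 mM, recording pH and growth. On day 3, swap cell-free spent media between portions of the untreated and 25 mM D cultures. Protection that follows the medium points to the environment, while protection that follows the cells points to adaptation during growth. If it stays unresolved, build your claim on 4 mM and report the partial D effect. Start any one-carbon mutants, such as shm2, at 4 mM too, each against its own untreated baseline, since high doses can hide pathway dependence.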